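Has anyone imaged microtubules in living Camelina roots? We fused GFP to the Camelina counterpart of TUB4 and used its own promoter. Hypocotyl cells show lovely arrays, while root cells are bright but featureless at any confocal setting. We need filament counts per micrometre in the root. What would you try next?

Try mutating the tubulin. In Arabidopsis, wild-type GFP-TUB4 likewise labels shoots yet stays cytosolic in roots, which microscope settings cannot fix. Replacing the phosphorylation site Thr166 with alanine gives strong root labelling, with no reported growth defects under the native promoter. Align your protein with Arabidopsis TUB4, change the matching threonine to alanine, and retain your promoter with GFP at the N-terminus. The benefit needs testing in Camelina, so image about ten lines beside your originals, confirm filaments by antibody staining, and check root growth against untransformed plants.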